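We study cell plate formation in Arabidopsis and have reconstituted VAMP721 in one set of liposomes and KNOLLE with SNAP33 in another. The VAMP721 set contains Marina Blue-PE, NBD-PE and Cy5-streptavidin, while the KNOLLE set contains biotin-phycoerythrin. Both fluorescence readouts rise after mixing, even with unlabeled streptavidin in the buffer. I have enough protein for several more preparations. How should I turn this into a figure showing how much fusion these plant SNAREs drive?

Spend that protein on running the reaction with the probes exchanged between partners. Amplitudes can depend strongly on which population carries which probes, and your leakage control cannot detect this. The effect is known for lipid signals with neuronal and yeast vacuolar SNAREs, but the content evidence rests on one probe pair with neuronal proteins. Your plant system needs its own check.

1. Make four batches. Pair A follows your present design. In pair B, KNOLLE liposomes carry the lipid dyes and Cy5-streptavidin, and VAMP721 liposomes carry biotin-phycoerythrin. Use 1.5 mol% of each lipid dye.
2. Begin symmetrically, with 1:600 protein:lipid, 0.25 mM lipid per population and 4 µM of each content probe during loading. Excess Cy5-streptavidin may exaggerate differences.
3. Verify that corresponding batches match in lipid concentration, protein incorporation, size and probe spectra with and without detergent. Otherwise, you could mistake a poor preparation for an orientation effect.
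4. Run A beside B in every condition, across independent preparations. Include 5 µM external unlabeled streptavidin, except in the content signal's detergent calibration.
5. Add an efficient reference reaction if you have one, to see how closely the orientations can agree.
6. Calibrate both membrane types at several dye densities. Calculate E = 1 − F/F₀ from dilution-corrected donor intensities before (F) and after (F₀) detergent. For starting density x, one equal-sized fusion round gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), roughly 15–20% at this loading.
7. Titrate each content probe against the other. Expect added Cy5-streptavidin to saturate near 1:1, while added phycoerythrin may still raise the signal at fourfold excess.

Plot A and B separately. Agreement in both calibrated readouts supports a fusion estimate. If they differ beyond preparation variability, suspect lipid transfer or uneven participation, and do not present either value, or their average, as the extent of fusion.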